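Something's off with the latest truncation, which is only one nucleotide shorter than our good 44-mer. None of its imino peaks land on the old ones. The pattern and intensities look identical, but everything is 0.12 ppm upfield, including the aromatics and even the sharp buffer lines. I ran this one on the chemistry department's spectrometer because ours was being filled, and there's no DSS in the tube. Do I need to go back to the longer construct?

No, keep the shorter construct. This is almost certainly a referencing offset. Removing a nucleotide cannot move the buffer lines, and a changed fold would shift different peaks by different amounts. Your identical imino pattern and intensities are good evidence that the fold is intact.

Add 0.12 ppm to the new spectrum's scale, or align a sharp buffer line with its position in the old spectrum, and overlay them again. You do not need to reacquire anything. For a NOESY, apply the correction to both proton dimensions. Small remaining differences next to the deleted nucleotide would be normal.

The offset probably comes from a different stored reference or lock setting on the department's instrument. Temperature can also contribute when the scale is based on water, which moves by about 0.01 ppm per degree, so check the probe temperature before making detailed comparisons.

For shifts you intend to report, add about 20 to 50 µM DSS, record a quick 1D spectrum and set its methyl signal to zero. If you would rather leave the sample untouched, run DSS in the same buffer in a separate tube, with the same temperature and lock settings. Then carry on with the 43-mer as planned.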